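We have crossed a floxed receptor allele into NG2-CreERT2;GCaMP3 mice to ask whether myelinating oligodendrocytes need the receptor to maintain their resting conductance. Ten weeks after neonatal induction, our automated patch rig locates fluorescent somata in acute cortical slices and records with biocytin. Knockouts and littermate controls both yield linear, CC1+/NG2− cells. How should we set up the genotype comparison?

Most people would pool those cells as mature and compare genotypes. However, your rig needs visible GCaMP3, which wanes with maturation, so it probably sampled differentiating cells. These are already linear and CC1+/NG2−.

Frame the comparison around putatively premyelinating oligodendrocytes, and reclassify a cell only if its fill leads into sheaths positive for myelin basic protein. For your original question, target cells with a label proven bright at the myelinating stage. Support for the waning is limited, so use anti-GFP on fixed sections of both genotypes to look for overlooked cells.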